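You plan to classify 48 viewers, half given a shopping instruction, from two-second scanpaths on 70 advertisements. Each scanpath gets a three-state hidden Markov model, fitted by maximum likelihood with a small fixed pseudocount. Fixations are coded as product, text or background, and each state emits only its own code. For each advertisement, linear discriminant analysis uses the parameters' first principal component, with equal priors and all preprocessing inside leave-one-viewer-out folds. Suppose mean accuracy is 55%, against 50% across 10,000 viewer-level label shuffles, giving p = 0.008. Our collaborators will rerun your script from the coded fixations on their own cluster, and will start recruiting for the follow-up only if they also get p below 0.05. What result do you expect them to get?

The collaborators will start from the same coded fixations and run the same script, so I need to work out which steps could give different numbers on another machine.

Hidden Markov models make me think first of random starts, local optima and arbitrarily swapped state labels, any of which could scramble the parameters entering the principal component. Here, though, each state emits only its own code. The states are therefore observed and have fixed identities, and fitting reduces to counting starts and transitions, adding the pseudocount and normalizing. That has one answer, whatever the seed.

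Two seconds gives only a handful of fixations, so some states will never be visited. The pseudocount keeps those rows defined. The estimates will be noisy, but both groups will have exactly the same noise.

A different linear algebra library could reverse the sign of the first principal component. Training and held-out scores would flip together, leaving the discriminant's predictions unchanged. Nearly exact ties between leading eigenvalues, or a score right on the decision boundary, might alter an occasional prediction. With 3,360 viewer and advertisement combinations, a few such changes would barely move the mean.

Preprocessing stays inside the folds, and shuffling whole viewers respects the dependence among their scanpaths, so I see no flaw there that would force a revised analysis.

That leaves the random shuffles. A p of 0.008 means about 80 of 10,000 matched or exceeded the observed accuracy. That count has a standard deviation of about nine, and the difference between two independent runs has one of about thirteen. Failing the threshold would require around 500, far beyond this sampling variation.

I expect them to get 55% accuracy and a p near 0.008, probably identical with the same random stream and roughly 0.005 to 0.011 otherwise. I would send the script as it stands, and I am almost certain they will meet their criterion and begin recruiting. Their agreement will show that the computation reproduces, while the follow-up will test whether the effect holds in new viewers.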